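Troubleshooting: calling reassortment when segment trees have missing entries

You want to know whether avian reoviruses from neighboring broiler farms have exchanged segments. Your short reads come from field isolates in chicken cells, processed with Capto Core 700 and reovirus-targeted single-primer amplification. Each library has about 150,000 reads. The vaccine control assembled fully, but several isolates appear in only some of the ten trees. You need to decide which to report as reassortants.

Postpone the calls, because the gaps probably reflect too few viral reads. Map each library to chicken and reovirus first. This preparation typically leaves field isolates only 1–5% viral. Large host nucleic acids probably pass the resin alongside virions, and amplification is too unselective to compensate. A culture-adapted control can look excellent regardless.

If host reads dominate, remake the libraries with rRNA depletion before reverse transcription. Hybridize the post-resin RNA with DNA probes against chicken 18S, 28S and mitochondrial RNAs. Digest with RNase H, remove probes with DNase I, and bead-purify before making cDNA and amplifying. The viral share then usually exceeds half, although supporting evidence is limited, so confirm it on a few isolates.

Allocate raw reads as 200 × 23,500 / (usable length × passing fraction × viral fraction). With 250 bases and two-thirds passing, a cautious 10% viral requires about 280,000 each.

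Rebuild the trees once all ten segments reach roughly 30×. Resolve any divergent, well-covered duplicate segments first, since mixed strains can imitate reassortment.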